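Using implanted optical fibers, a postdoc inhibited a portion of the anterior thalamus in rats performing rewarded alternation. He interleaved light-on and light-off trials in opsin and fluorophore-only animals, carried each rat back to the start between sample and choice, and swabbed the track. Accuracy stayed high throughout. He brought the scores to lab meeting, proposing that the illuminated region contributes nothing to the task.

High scores can arise from intact memory, or from a partly impaired rat recognizing an arm's appearance or texture, which swabbing preserves. Partial optical silencing allows either explanation. He should add trials on a symmetrical cross maze, rotated unpredictably by 90° or 180° either way between sample and choice, so that no arm feature predicts food. The start stays south, north stays blocked, and reward follows room location. After at least four light-free practice sessions, he should test the virus-by-light interaction with and without rotation, matching delay and handling.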